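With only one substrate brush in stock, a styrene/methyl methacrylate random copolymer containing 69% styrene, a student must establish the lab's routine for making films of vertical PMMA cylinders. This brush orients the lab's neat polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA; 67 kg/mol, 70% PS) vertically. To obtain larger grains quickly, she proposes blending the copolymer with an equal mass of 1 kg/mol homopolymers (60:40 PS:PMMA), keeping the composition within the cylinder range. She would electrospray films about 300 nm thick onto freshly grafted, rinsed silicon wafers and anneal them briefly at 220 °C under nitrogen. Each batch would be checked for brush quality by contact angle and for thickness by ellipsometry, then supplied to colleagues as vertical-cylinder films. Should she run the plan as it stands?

The blend works out to 65% PS overall, so cylinders are plausible, and short homopolymers should speed ordering. The harder question is whether the cylinders will stand up.

The brush works for the neat copolymer because it roughly balances the two blocks' interactions with the substrate. Half of the new film, however, consists of chains only about ten units long. Such chains tend to enrich at interfaces, and their end groups strongly affect their wetting, so the balance could shift at both the brush and the free surface. They might make orientation more forgiving, but success with the neat polymer cannot establish that. Some may also evaporate at 220 °C. In addition, 300 nm is several cylinder spacings, leaving room for the interior to order independently of either surface during a brief anneal.

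Would her checks catch a failure? Contact angle shows that the brush was grafted consistently, and routine ellipsometry gives thickness. Both could pass with every cylinder lying flat. Even a top-view micrograph could show a convincing hexagonal pattern above buried horizontal cylinders. She would therefore be supplying films on the strength of a property that the new recipe puts at risk and that nothing in her routine measures.

She should not run it as it stands, though she has no reason yet to buy another brush. She should first make one trial batch with the exact blend, thickness and anneal, alongside a neat film for comparison, then remove the PMMA and examine fractured cross-sections by scanning electron microscopy. She should adopt the blend routine and supply the films as vertical only once those sections show cylinders running from the surface to the substrate.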